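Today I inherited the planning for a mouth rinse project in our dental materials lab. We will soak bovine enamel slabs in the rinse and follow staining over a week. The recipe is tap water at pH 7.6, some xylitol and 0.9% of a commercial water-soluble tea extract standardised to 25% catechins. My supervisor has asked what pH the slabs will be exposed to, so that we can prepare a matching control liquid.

The usual estimate treats the extract as its catechins, with pKa values near 8, and ignores the other 75% of the powder. That gives pH 6 to 7, which could be two units too high. Suppliers have a motive to include acid because it keeps catechins stable, and xylitol provides no buffering.

Our rinse is nearly all water, so 0.9% means about 9 g/L. My working expectation is a pH a little above 4. That matters because enamel can begin dissolving below roughly 5.5, and an etched surface may stain differently.

I cannot treat that number as established. Support for it is slim, the added acid is unconfirmed, and another brand might barely move the pH. I will request the specification and look for acidulants, carriers and solution pH. Then I will make 100 mL of rinse with 0.90 g of our lot and read it beside an extract-free portion. I will acidify the matching control to the measured value and keep an unadjusted control too.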